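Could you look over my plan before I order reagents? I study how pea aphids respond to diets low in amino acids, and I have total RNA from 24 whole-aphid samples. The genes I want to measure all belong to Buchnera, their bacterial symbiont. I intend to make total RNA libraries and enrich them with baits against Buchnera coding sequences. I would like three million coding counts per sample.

Go ahead with total RNA. Heavy rRNA carryover after capture is a concern for eukaryotic targets, where only 20-30% of target-mapped reads may be countable, versus about half with poly(A) selection first. Your only target is a bacterium, and poly(A) selection would discard most of its messages.

Assume about 90% coding reads. Order 3 million / (target-mapped fraction × 0.9) reads per sample, plus an allowance for duplicates. Capture results vary between labs, so confirm both fractions on your sample with the least Buchnera.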